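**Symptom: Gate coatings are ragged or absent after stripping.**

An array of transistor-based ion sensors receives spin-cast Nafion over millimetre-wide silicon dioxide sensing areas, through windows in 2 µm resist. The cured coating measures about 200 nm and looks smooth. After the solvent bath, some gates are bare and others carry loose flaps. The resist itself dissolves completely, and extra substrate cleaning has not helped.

**Likely cause:** The Nafion dried as a single sheet across windows and resist. Walls ten times the cured film can still be far below the liquid surface. Divide dry thickness by solids volume fraction to estimate the depth: 200 nm at 0.3% gives nearly 70 µm.

**Main fix:** Remake the mask in 15–20 µm resist, for example AZ 4620. Its top should break through early enough in drying to isolate each gate's coating.

**Recoating:** Use 5% Nafion diluted with five parts isopropanol to one of stock. Spin at 750–1000 rpm for 3–10 seconds, then bake for 20 minutes in a 120 °C convection oven. Work out the liftoff solvent, time and agitation on a spare die that has had the same bake.

**Verification:** Check that die for thickness inside the windows, raised edges and bare gates. If bridging persists, keep the tall resist and apply less Nafion.

**Limits:** The height reflects one laboratory's practice and is not an established minimum. Test submillimetre gates separately, particularly where their width nears the wall height.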